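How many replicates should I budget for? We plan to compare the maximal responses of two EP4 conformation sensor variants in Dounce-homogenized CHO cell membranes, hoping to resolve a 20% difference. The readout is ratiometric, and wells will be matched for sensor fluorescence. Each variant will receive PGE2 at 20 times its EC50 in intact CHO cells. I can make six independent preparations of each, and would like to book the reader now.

Unequal expression is the obvious concern, but matching the wells and reading a ratio deals with that. Before counting replicates, consider that your definition of a maximal dose is imported from material you won't be measuring. How tightly a protein binds can depend on the structure around it, and repetition cannot average away an error in that assumption.

Your dose should give 95% of maximum in cells. If homogenizing weakened potency tenfold in one variant and 30-fold in the other, you would get 67% and 40%, a convincing difference between sensors with identical maxima. Even equal shifts would shrink the signal and cost you power.

Prostanoid receptors can lose affinity when cells are disrupted, even with unamplified sensors in the same buffer. The cause hasn't been identified, and the evidence comes from saponin-treated or freeze-thawed HEK293-derived cells, with mixed results from other laboratories. For homogenized CHO membranes it is only a suspicion, but one session should settle it.

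Book that session first, allowing for EC50 values 10 to 30 times higher. For each variant, run membranes and intact cells at eight half-log points from 0.3 to 1,000 times the intact EC50, if solubility allows. Pick a dose on the membrane plateau of both variants. Then estimate the scatter between your first three preparations at that dose, and calculate the replicates needed for a 20% difference from that.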